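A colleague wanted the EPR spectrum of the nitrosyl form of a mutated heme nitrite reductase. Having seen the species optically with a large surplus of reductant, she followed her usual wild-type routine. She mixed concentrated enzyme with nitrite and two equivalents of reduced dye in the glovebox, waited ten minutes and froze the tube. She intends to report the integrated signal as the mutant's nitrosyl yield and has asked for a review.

That integral could reflect the preparation more than the mutant. Wild type makes a stable nitrosyl within seconds, whereas a mutant may keep shedding NO. Surplus reductant would have hidden this in her optical work by continually rebuilding the complex. With only two equivalents, she could miss half to two-thirds of the available signal.

The most useful change is to supply free NO, which drives the loss backward. She should let reduction run for 30 minutes, then add about 30 equivalents of diethylamine NONOate from a 20 mM anaerobic stock at pH 11 or above. The neutral, buffered sample should stand capped for a further hour before anaerobic freezing.

Her timing also needs attention. Reduction in mutants appears to be drawn forward by slow release of the proximal ligand. If the half-life is half an hour, ten minutes captures only a fifth of that phase.

Full occupancy is not assured, so she should compare tubes frozen before and after donor treatment against Cu-EDTA. Intensity should rise with little change in shape.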